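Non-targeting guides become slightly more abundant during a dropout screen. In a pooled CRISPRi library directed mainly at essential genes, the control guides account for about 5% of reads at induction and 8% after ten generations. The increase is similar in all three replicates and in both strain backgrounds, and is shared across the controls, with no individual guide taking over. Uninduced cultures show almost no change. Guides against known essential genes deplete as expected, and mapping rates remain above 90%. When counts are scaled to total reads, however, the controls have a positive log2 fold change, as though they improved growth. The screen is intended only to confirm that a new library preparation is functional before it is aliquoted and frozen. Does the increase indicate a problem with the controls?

No, this is what a working dropout screen should look like. Sequencing measures each guide's share of the pool, so as essential-gene guides disappear, neutral guides take up a larger share without growing any faster. Going from 5% to 8% is a 1.6-fold rise, or a log2 fold change of about +0.68. The agreement across controls and replicates, together with the dependence on induction, supports that reading.

To finish the check:

1. Subtract the median non-targeting log2 fold change from every guide's value, separately for each sample. The controls will centre on zero and the targeting guides will shift down by about 0.68.

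2. Go ahead and freeze the uninduced preparation in single-use aliquots, keeping the starting counts as a reference for later screens.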